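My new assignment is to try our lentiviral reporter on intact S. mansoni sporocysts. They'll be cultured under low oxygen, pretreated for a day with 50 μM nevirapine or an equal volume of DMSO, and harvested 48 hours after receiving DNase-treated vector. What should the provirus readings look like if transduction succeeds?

Solvent effects come to mind first, but DMSO is matched between groups.

Predicting a drop means assuming that a dose in the medium is also a dose in the tissue. Whole organisms can break that link, and the targeted reaction then carries on. If sporocysts keep nevirapine from reverse transcriptase, I could mistake success for plasmid carryover.

Schistosomula show roughly equal treated and untreated signals despite sequence support for integration, although this drug needs no activating. Restricted access is only a possible explanation. Sporocysts are another stage, so I'll pencil in "possibly no drop" and let this run test their sensitivity.

My firmer prediction needs an extra group, given the same dose of vector after two hours at 65°C. If transduction succeeds, early and late cDNA should be clear with active vector and near background with heated vector. Sequencing should also find vector ends attached to at least 30 uniquely mapped host bases, some directly at the terminal CA. I'll judge success on those two results.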